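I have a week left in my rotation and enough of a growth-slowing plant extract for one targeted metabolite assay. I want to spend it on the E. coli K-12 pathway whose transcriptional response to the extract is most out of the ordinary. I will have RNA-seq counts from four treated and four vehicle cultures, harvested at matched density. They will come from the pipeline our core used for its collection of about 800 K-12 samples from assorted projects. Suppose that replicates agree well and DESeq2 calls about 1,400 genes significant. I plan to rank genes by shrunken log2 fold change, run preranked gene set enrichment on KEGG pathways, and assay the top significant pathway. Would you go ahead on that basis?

Let's start with what separates your treated flasks from the vehicle flasks. They contain the extract, but they also grow more slowly and take longer to reach the harvest density. Matching density roughly equalizes nutrient consumption, so I'm not very worried about spent medium, and agreement among replicates makes noise an unlikely explanation. Growth rate, though, is still unmatched.

Could that decide the winning pathway? I think it easily could. From general E. coli physiology, slower growth tends to shift ribosomal, flagellar, amino acid and RpoS-dependent genes, whatever caused it. Many sit in coordinated operons with enormous expression ranges, which is just what enrichment on fold change rewards. Your 1,400 significant genes would fit such a broad response.

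Does shrinkage rescue the ranking? It discounts poorly measured changes, but it knows nothing about how readily a gene moves in other conditions. A pathway that swings twentyfold under almost any insult would beat one that has shifted twofold here and hardly ever moves otherwise. The second is the one you asked for, and your eight cultures cannot tell you that it is unusual.

You could grow controls slowed by other means, but sequencing them would probably eat the week. The core's 800 samples already show how these genes ordinarily behave, through the same pipeline. Their assorted origins bring batch effects, so I would calculate contrasts within projects and compare those with your treated versus vehicle contrast. That should be about a day's computing. I'm fairly confident it will reorder your list, although the original leader might survive.

So I wouldn't spend the extract on the present ranking. Express each gene's fold change relative to the centre and spread of its changes across the collection, with a floor on the spread so that barely expressed genes don't dominate, and run the enrichment on that score. Check the leading pathways against whichever contrasts involve slowed growth, then assay the highest one with a measurable metabolite whose response those conditions don't reproduce.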